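Seeing no separate peak for free DNA, a hurried analyst might declare that every plasmid in a sample is packed inside lipid nanoparticles. Yet under electrophoresis conditions that work for mRNA, free plasmid and stained particles reach the detector together. The unpackaged DNA is there, hidden in the particles' peak.

Brain spectroscopists face something similar in mouse lumbar spinal cord. A peak that they customarily call myo-inositol probably comes mostly from glycine, which resonates at almost the same frequency. Its rise during inflammation can be mistaken for a reaction of glial cells.

Both instruments sort along one axis, and whatever lands together receives one label.

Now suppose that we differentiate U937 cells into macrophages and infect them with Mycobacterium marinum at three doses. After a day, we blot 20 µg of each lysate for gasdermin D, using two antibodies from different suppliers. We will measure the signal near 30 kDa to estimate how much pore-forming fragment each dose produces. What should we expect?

Our axis is distance down a gel. The pore-forming fragment is the customary label, as myo-inositol was, and another piece of the same protein could hide beside it like the plasmid. If so, our estimates will be too high, and an apparent dose response might belong to the other piece.

We have grounds for suspicion. In THP-1 macrophages infected with mycobacteria, this region can hold two bands. Two different antibodies detect both, although only the upper matches the pore-forming fragment. Agreement between antibodies therefore supports the parent protein's identity without telling us which piece we have.

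Whether U937 cells do this needs checking. Treat some with LPS and then nigericin, starting from the THP-1 recipe of 100 ng/mL for four hours and 20 µM for 30 minutes. Confirm cleavage, run that lysate beside yours on a gel that separates bands 1–2 kDa apart, and quantify only the band that migrates with it.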